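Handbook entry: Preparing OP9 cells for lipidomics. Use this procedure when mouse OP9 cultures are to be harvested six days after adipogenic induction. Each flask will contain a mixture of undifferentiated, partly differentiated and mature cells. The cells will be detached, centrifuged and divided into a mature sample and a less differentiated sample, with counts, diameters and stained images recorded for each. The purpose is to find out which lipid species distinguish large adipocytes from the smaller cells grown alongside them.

Each lipid profile reflects whichever cells the harvest delivers. Spinning these cultures gives no floating layer, and the pellet holds every stage, about 7–40 µm across. Skimming, as one would for tissue, therefore misses the adipocytes. This is a qualitative observation, and why some other cultures yield floating cells is unknown.

1. Reserve a well-mixed aliquot before spinning. It is your reference for detecting losses.

2. Spin a small sample as usual and inspect the surface, supernatant and pellet for nucleated, lipid-rich cells. Compare counts and sizes with the reference, because no fraction is guaranteed to hold every adipocyte. Repeat this whenever conditions change, since behaviour after longer induction or in denser media is not established.

3. Score maturity from diameter and droplet appearance together. Many small OP9 cells also take up lipid stain.

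4. Spin the main harvest and resuspend the pellet. Keeping it matters more than any later step, because the large adipocytes are there. If step 2 also revealed floating adipocytes, collect and wash those too.

5. Calibrate a deterministic lateral displacement chip with your cells. Its micropillars deflect large cells into a separate stream. A fabricated gap of 42 µm (designed as 36.7 µm) with a one-fifteenth row shift gives a 19 µm cutoff for OP9. As rough estimates, a suitable chip loses under a tenth of large cells, whereas a fluorescence sorter with a 100 µm nozzle at 10 psi loses about half.

6. Feed the chip a filtered, stirred suspension in medium with 16% Optiprep, so that the input stays evenly mixed and free of clumps. Allow for a modest fall in viability over three hours, which also affects cells left waiting.

7. Spin both outputs gently, because sorting dilutes them roughly fortyfold. Confirm where the cells are before removing the liquid, then submit the large and small fractions for extraction.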